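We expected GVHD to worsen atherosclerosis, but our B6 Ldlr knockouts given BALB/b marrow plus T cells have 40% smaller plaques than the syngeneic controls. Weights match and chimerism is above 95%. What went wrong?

Possibly nothing went wrong. My best bet is a donor strain effect, because your comparison changes both alloreactivity and the genotype of the blood system. BALB backgrounds are relatively resistant to atherosclerosis, with different monocyte and T cell responses from B6, so their grafts can give smaller plaques than syngeneic ones even while the added T cells worsen disease. This may not hold everywhere, so check it in your own mice.

The deciding control is BALB/b marrow alone, prepared the same way but without added T cells. If that gives equally small plaques, donor background explains the result. If they are smaller still, the added T cells are worsening disease from a lower baseline. If they match the syngeneic controls, the reduction depends on the T cells.

The next possibility is lower cholesterol, since gut or liver GVHD can shift lipids in either direction without changing weight. This is the quickest thing to check: run total cholesterol, triglycerides and ALT on stored plasma, and plot plaque area against cholesterol for each mouse. If both groups fall along one line, lipid exposure may account for the difference.

Third, you may have had little GVHD. High chimerism shows engraftment only, and matching weights would fit minimal disease. Have liver, skin and gut scored blind, though these can miss a response in the aorta. While the slides are out, confirm that roots were measured at matching valve levels, compare with en face area if you have it, and stain for CD3, CD68 and collagen, because smaller plaques can still be more inflamed. If the organs are clean and plaque T cells are not increased, pilot two and four times your T cell dose before repeating.

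For the repeat, I'd use B6 and BALB/b marrow, each with and without matching T cells, at 12 to 15 mice per group. The BALB/b pair is your main comparison, and the B6 pair checks that any T cell effect needs a mismatch. Start the diet four weeks after transplant, measure cholesterol monthly, and test the interaction between donor and T cells. If mice are limited, prioritise the two BALB/b groups. Should confirmed GVHD still reduce plaque against BALB/b marrow alone at similar cholesterol, treat that as a real finding.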